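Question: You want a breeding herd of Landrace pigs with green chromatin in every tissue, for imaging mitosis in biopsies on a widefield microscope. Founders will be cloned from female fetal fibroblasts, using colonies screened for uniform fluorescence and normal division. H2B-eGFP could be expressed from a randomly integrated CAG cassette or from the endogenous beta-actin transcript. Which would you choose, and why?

Model answer: The obvious fear, that a tagged histone will block mitosis, is covered by screening the colonies for normal division. That screen lasts days, however, whereas the herd must carry an extra structural protein for years. A surplus that dividing cells tolerate may slowly injure cells that are never replaced.

Here CAG would supply the surplus, and in pigs the tissue that suffers is the nervous system. CAG-H2B-eGFP animals can be normal at birth, yet develop hind limb lameness, tremor and ataxia at three to five months and require euthanasia. Overexpression is the probable, though unproven, cause. The early checks would thus approve a line that could fail before breeding age.

I would choose beta-actin. Use Cas9 to insert IRES-H2B-eGFP into the ACTB 3′ untranslated region, from a promoterless donor with arms of about 1 kb, preserving the coding sequence, stop codon and native polyadenylation signal. Confirm both junctions and a remaining wild-type allele, and clone from evenly labeled heterozygous colonies. This gives healthy breeders with about half the brightness, ample for widefield imaging. Watch their gait well beyond five months before expanding the herd.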